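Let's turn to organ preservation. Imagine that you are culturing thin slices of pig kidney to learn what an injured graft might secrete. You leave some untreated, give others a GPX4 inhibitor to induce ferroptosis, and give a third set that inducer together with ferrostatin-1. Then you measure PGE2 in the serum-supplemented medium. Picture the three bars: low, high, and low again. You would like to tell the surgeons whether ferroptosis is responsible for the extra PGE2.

What should that third bar be compared with? It needs slices that received only ferrostatin-1, because the drug can lower prostaglandin release without any injury. Whether it does so in kidney is something you must measure.

Take some imaginary numbers. Your bars read 80, 320 and 80. If ferrostatin-1 alone gives 80, the rescue means what you hoped. If it gives 20, induction still quadruples PGE2, and you have settled nothing.

So run all four groups together, matching tissue amount, serum and time, and record death. Check that the lowest group is quantifiable. Take logs, fit a two-way ANOVA, and test the interaction. You want the fold rise with ferrostatin-1 to be near one and clearly smaller than without it. Report concentrations and confidence intervals.

Also incubate medium with no slice. Living cells consume serum oxylipins, so dying tissue may just leave more behind. Release means exceeding both that medium and untreated slices. Finally, seek agreement from another inducer and, where feasible, a genetic rescue with its own baseline.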